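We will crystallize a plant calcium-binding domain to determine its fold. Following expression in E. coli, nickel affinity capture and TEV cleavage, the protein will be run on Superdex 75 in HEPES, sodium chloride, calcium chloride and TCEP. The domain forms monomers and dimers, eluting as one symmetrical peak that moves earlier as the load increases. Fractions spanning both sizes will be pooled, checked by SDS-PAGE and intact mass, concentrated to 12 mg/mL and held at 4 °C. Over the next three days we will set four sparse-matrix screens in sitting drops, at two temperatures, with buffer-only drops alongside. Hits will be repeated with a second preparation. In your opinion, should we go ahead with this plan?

Let's start with what comes off the sizing column, since pooling two sizes could put a troublesome mixture into our drops. If monomer and dimer were long-lived species, as with a kinetically trapped domain swap, we would expect two peaks or a shoulder, at positions largely independent of load. One symmetrical peak that moves earlier with load instead points to association that is fast compared with the run. Any narrow cut would re-equilibrate to the same mixture, so separating the sides would only cost us protein. At 12 mg/mL the balance will shift toward dimer, and a growing crystal can draw on whichever form packs best as the solution replenishes it.

Could the protein become something else on the way? Disulfide-linked dimers are unlikely with TCEP present, and they would not give this load dependence. Calcium in the running buffer should replace any lost during purification and favor a uniformly bound state. Uncleaved fusion, residual TEV or clipped protein could travel with our domain, but the gel and intact mass should reveal substantial amounts. Some material might stick to the concentrator or precipitate, yet nothing described suggests poor solubility, and three days at 4 °C is a modest hold.

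In the drops, the calcium has other possible partners. Phosphate and sulfate can form convincing salt crystals, while citrate can pull calcium away from the protein. The buffer-only drops help flag the salt, with diffraction settling any doubtful hit, and chelation should affect only a minority of conditions across four screens. Finally, the lattice may select a dimer that is rare in the plant, but our question is the fold, and we are making no claim about the physiological assembly.

I would go ahead as planned. Crystals are never guaranteed, but I am fairly confident that pooling this peak adds little risk.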